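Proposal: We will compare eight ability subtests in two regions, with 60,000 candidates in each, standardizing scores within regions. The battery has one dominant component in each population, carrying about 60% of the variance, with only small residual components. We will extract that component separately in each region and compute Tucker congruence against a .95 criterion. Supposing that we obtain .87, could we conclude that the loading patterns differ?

Review: Unequal score ranges are the obvious concern, but standardizing within regions removes them. A subtler one is that you infer a difference from imperfect agreement between independent fits. Exactly shared components often fall below .95 that way, which is why sharing is generally better judged by the cost of imposing it in a joint model.

That shortfall, however, requires appreciable sampling error in the loadings, or several retained axes that rotation can mix. With 60,000 candidates and a first eigenvalue far above the rest, your loadings will be very precise, and a single component leaves nothing to rotate. These are the textbook conditions for a stable PCA.

A value of .87 would therefore show a real difference in the dominant pattern. Run the comparison as proposed, and tabulate the loadings to show which subtests account for it.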